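Mapping the protein MPP8 along chromosomes is supposed to tell us where a silencing complex called HUSH is working. MPP8 is a member, so that seems fair. But it also keeps other company, and at some sites its signal grows while HUSH disappears. You need the defining subunit, TASOR, to tell.

Now take a fluorescent reporter used to outline the zebrafish heart's pacemaker. It also faintly marks cells covering the heart. In one double mutant, those cells pile up and resemble an enlarged pacemaker where there is none. Each time, the label is real, and our assumption about its owner is wrong.

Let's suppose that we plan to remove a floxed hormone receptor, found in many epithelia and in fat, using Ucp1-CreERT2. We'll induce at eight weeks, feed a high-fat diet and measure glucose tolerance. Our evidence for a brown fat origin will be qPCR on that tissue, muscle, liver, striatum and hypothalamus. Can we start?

Notice that we have chosen where to look from what we already believe. When a label is shared with something outside that selection, every check can pass while we give one population credit for another's work. The Ucp1 promoter is our MPP8, and brown fat is its presumed owner. We risk overstating both specificity and fat's role in glucose control.

No analogy tells you where the other owner lives. You have to know that this driver can recombine in a small fraction of cells in the choroid plexus, the tissue making cerebrospinal fluid, even with target mRNA unchanged in those other samples. That observation is qualitative, and doesn't establish receptor loss.

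So before choosing PCR tissues, cross this line to Rosa26-tdTomato and reproduce the experimental conditions. Inspect organs widely, and section the ventricles with the plexus in place. Test glowing sites separately for the deleted allele, and name the choroid plexus when you report specificity.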